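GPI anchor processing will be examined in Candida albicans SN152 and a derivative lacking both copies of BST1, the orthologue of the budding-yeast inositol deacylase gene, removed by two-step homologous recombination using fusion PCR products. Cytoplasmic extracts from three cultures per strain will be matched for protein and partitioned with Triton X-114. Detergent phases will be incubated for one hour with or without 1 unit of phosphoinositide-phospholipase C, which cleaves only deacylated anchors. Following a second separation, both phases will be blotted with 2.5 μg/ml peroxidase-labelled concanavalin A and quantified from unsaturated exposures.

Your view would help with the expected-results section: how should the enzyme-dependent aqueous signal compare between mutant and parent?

I picture a protein that has just received its anchor in the endoplasmic reticulum, with an acyl chain still on the inositol. In SN152, Bst1 soon removes that chain. After lysis, the remaining lipid carries the protein into Triton X-114, and during the hour with phospholipase C it loses that lipid. At the second separation it enters the aqueous phase, where its mannans will bind concanavalin A. In the mutant, the same protein keeps its inositol acyl chain, resists cleavage and stays with the detergent.

Would it still be in that state when the enzyme arrives? The acyl ester could be lost through alkaline treatment or another deacylase, but it should easily survive partitioning and an hour near neutral pH. A backup enzyme would have to process most anchors to erase the difference, and I have no reason to expect that.

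I also wonder whether the protein reaches the extract at all, since many Candida GPI proteins end up attached to wall glucan without their lipid. However, membrane residents and molecules in transit retain their anchors, and an ordinary lysate cleared of walls contains them. Only deliberately removing the membranes would lose most of this pool.

Finally, my protein has company, because concanavalin A also binds unanchored mannoproteins, whose abundance may change in a mutant with a stressed wall. Most soluble ones leave in the first partition, and carryover appears with or without enzyme. Subtracting the untreated signal and expressing release relative to both phases should keep this from dominating the comparison.

I would therefore predict a markedly smaller enzyme-dependent aqueous signal in the BST1 deletion strain. The parent should show a clear aqueous gain with phospholipase C and a corresponding loss from the detergent phase. The mutant should remain near its no-enzyme background, perhaps with slight residual release, while retaining its signal in the detergent phase, consistent with anchors that are present but still inositol-acylated.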